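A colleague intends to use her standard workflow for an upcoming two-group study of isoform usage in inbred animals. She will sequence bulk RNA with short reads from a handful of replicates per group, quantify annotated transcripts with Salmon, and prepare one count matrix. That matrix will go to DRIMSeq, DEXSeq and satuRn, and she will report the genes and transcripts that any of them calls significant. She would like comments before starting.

The main weakness is the shared matrix. Ambiguous reads inflate transcript variance, and correcting for this by dividing out the quantification overdispersion suits only certain tests. In mouse simulations with twofold changes and little biological variation, it brings DEXSeq's gene-level false discovery rate (FDR) into line, hardly changes DRIMSeq's excess, and makes satuRn rank worse. Pooling their calls would carry the false ones into her report.

She should revise the workflow as follows.

1. Collect 100 Gibbs resamples per sample and import with catchSalmon.
2. Compute `catch$counts / catch$annotation$Overdispersion`, and only then filter and normalize.
3. Make edgeR's glmQLFit and diffSplice the primary analysis (minimum edgeR 4.6.0, limma 3.64.0). On divided counts it leads the simulated rankings with FDR controlled, though division's own part in that remains open.
4. Remove DRIMSeq. Restrict DEXSeq to gene-level tests on divided counts, as its transcript tests overcall with both inputs.
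5. Leave satuRn on raw estimates, expecting few or no hits from empirical P-values at three to five replicates.

Why do the tools diverge? Probably division fits negative binomial models and sits badly with binomial or multinomial ones, but that connection is unproven. It also alters gene totals and which transcripts pass filtering, which might account for some of DEXSeq's improvement and satuRn's decline. The advice rests on how the tools behave, so this uncertainty doesn't change it.

Different labs do reach different results, so she should verify locally. She should simulate several read datasets containing known switches and unchanged genes, with her annotation, variability and sample size, and quantify them in Salmon. Each candidate, including edgeR, then gets both inputs, under separate filters and under one shared transcript list. A difference erased by the shared list suggests filtering, while a lasting one implicates the divided values without revealing a mechanism. She should adopt the most powerful option with acceptable FDR, staying with the recommendations above when the margin is within run-to-run noise.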